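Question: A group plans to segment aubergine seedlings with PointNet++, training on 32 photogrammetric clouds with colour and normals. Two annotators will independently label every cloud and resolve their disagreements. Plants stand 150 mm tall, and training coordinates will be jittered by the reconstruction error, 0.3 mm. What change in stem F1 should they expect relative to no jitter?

Model answer: Unreliable labels are the obvious worry, but double annotation addresses that. More telling is that a small sample is being diversified only by the width of its measurement error. Such copies are nearly duplicates, and a network can probably memorise their layout as easily as that of the originals.

Here points move by 0.2% of plant height, so little change is likely, and the group may underrate jitter. In tomato, noise this small does almost nothing, whereas 4-11% of height smears organs beyond recognition and can add about 15 points. That evidence is slender, and its extension to aubergine needs checking.

They should scale to unit height, calculate normals, and compare σ = 0, 0.02, 0.04, 0.08 and 0.12 across several seeds. The Gaussian noise should be unclipped, redrawn on loading and confined to training coordinates. If the effect carries over, validation stem F1 should climb well past realistic noise levels, and they should keep raising σ until it flattens.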